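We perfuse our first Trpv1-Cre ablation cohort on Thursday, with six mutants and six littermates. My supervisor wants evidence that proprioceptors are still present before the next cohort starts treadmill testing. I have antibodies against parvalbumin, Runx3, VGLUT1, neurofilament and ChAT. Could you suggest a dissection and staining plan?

Most people would start with L4 and a shin muscle, which can both look normal despite real losses. Proprioceptors serving different muscles express different genes, and embryonic Trpv1 directs your Cre to some that supply the back.

On Thursday, also take T6-T9 ganglia for parvalbumin/Runx3 counts, erector spinae for VGLUT1/neurofilament counts of innervated endings, and spinal cord for VGLUT1/ChAT. Score boutons on median and lateral motor column neurons separately.

We cannot predict how many cells your cross kills, so claim sparing only if the thoracic, back muscle and median column measures also match controls.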